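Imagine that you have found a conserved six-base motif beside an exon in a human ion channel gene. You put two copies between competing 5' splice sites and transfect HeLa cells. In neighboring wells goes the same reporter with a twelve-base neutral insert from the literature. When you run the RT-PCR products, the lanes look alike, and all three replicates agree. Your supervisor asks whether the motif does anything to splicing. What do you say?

Say that the inserts are indistinguishable and the motif's activity is unresolved. Both could be working. That control may have earned its label simply by lacking exonic enhancers and silencers. But there are hundreds of short intronic motifs, and between competing sites they usually suppress the intron-proximal one. Put two equal suppressors side by side and you get matching lanes.

So search the control and its cloning junctions for conserved intronic elements as well as exonic ones, checking every family member. Then transfect six to nine unrelated, screened twelve-base controls in triplicate. Why so many? Some inserts shift splicing with no motif we recognize, and repeating one insert will never expose that.

Work out distal over distal plus proximal. If a control has a motif and moves as predicted, reclassify it and tell your readers. Leave unexplained outliers on the plot. Now test your candidate against the remaining average at p below 0.01, look at the spread among controls, and try again against the most suppressive one left. Bias depends on context, so do this in your own reporter. What the motif does in the channel gene takes another experiment.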